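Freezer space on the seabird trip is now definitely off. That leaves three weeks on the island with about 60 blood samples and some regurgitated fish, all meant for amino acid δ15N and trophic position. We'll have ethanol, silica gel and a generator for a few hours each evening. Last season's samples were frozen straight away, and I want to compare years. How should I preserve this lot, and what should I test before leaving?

I'd use ethanol, which generally has little effect on amino acid δ15N. Shake 0.1 to 0.2 mL of blood into 1 mL of 70% ethanol in O-ring tubes, and keep them cool and dark. For fish, put a pea-sized piece of undigested dorsal muscle in ten volumes.

Match last year's blood fraction. If that was red cells, spin them down each evening before preserving. Should ethanol run short, dry thin blood smears on glass and seal them with plenty of silica gel.

Before leaving, split six to eight fresh blood and fish samples among freezing, ethanol and drying for three weeks, then compare glutamic acid minus phenylalanine. A 0.5‰ shift is only about 0.07 trophic levels. The analysis can wait until you return, ideally alongside some of last season's samples.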